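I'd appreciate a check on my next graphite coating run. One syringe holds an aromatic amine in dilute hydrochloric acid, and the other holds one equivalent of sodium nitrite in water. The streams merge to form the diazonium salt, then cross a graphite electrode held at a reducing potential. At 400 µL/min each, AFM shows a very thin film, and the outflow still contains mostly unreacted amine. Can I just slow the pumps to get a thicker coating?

Yes, slowing down is the sensible next step. It can backfire when a byproduct accumulates and consumes the reactive intermediate. That is the concern when iodide generates aryl radicals, because the accompanying iodine traps them. Your radicals get their electrons from the electrode, and neither syringe contains iodide, so no iodine can form. The leftover amine suggests that your streams simply need longer to mix and react.

1. Try 200, 100 and 50 µL/min per syringe, which give two, four and eight times your present residence time.
2. Keep potential, concentrations, temperature and run length fixed, and use fresh graphite each time.
3. Check the outflow for amine. If conversion remains poor, add tubing between the junction and the electrode.
4. Scratch each coating to bare graphite and measure the step by AFM at the same location.

Take the setting that reaches your target, and extend the electrolysis if necessary. Expect the gains to level off eventually, as reagent delivery becomes limiting or the growing film hinders electron transfer.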